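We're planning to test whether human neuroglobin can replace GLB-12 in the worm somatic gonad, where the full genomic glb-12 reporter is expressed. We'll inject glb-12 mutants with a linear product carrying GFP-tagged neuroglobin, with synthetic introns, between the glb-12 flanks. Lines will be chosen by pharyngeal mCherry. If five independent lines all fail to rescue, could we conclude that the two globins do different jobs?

Your swap changes two things at once: the protein, and the noncoding DNA that runs through the original gene. Since such DNA can determine where expression occurs, a protein may seem inactive merely because it was never made in the right place.

Somatic gonad expression from these flanks requires glb-12's own introns, probably as a source of enhancers, and synthetic introns won't do instead. All five lines would share that defect, so their failure would say nothing about neuroglobin.

Add three purified genomic PCR fragments, spanning intron 1, introns 2 and 3, and intron 4, at 2–6 ng/µL each to your existing construct at 25 ng/µL. Give a matching glb-12 cDNA control the same fragments. Interpret a negative result only if that control rescues and you can see tagged neuroglobin at the plasma membrane of somatic gonad cells, which will probably mean adding the N-terminal membrane anchor that GLB-12 itself needs for rescue.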